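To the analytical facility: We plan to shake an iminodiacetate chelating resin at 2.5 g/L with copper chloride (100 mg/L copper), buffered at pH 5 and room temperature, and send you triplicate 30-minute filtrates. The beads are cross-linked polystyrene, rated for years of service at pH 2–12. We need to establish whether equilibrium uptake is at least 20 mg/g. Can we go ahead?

Your request treats an early reading as a floor under the final one. That can fail when a sorbent turns into something else during the test and lets go of its catch. Copper on ZIF-8, for example, can settle a fifth to a quarter below its half-hour uptake, probably because binding is weak and the framework gives way. The evidence is mixed, so check with a time course should you ever use that material.

Such a rebound needs a solid that transforms. Your resin is well within its service range, and its covalently attached groups stay in place and bind copper strongly. Uptake will rise towards its plateau.

Please go ahead, and include the starting solution as usual. Filtrates at or below 50 mg/L, allowing for analytical error, will establish at least 20 mg/g.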